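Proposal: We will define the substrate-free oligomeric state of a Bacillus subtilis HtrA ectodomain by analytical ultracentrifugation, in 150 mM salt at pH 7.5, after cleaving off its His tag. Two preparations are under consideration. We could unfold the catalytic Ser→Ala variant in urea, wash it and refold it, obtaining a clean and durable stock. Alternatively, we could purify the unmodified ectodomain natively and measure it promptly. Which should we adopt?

Review: The customary objection, that a His tag can promote association, doesn't apply because yours will be removed.

I am more concerned that the first route treats a thoroughly cleaned substitute as equivalent to the original. Cleaning removes what a protein has picked up, but leaves whatever was engineered into it. If that alteration affects the measured property, the error survives in a sample that now inspires more confidence.

In this case urea may release host peptides, but the alanine stays. Replacing the catalytic serine can make a monomeric HtrA ectodomain purify predominantly as a hexamer. The evidence comes from a single enzyme, and the mechanism is open: peptides may be involved, but even that mutant's monomer differs from wild type as far away as the PDZ domain. An oligomer in your refolded stock could thus be published as the resting state of an enzyme that never rests that way.

Adopt the second route. Gram-positive ectodomains can be purified without inactivation, so test for self-digestion before designing around it. Confirm β-casein cleavage at 37°C with enzyme and substrate at 10 µM each, and check for full-length protein by SDS-PAGE before and after centrifugation. Cover several concentrations, such as 10, 50 and 200 µM. Take the assignment from this intact, active material, and accept a monomer if you find one, since a trimer is not the default for these ectodomains.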